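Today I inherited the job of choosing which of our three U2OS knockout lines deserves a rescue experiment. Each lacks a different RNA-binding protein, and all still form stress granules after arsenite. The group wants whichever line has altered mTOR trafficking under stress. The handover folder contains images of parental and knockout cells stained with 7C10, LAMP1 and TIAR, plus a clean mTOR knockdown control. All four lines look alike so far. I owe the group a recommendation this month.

I need to ask what these images could have shown. An RNA-binding protein might well affect recruitment to granules, but 7C10 reports lysosomal mTOR and can miss the granule population. A line that had lost granule recruitment would then look just like its parent. The knockdown does not help with this, since it only tests signal that was visible to begin with.

So I need two mTOR antibodies. I will keep 7C10 for lysosomes and look for Santa Cruz sc-1549-R for granules. Failing that, I will try antibodies to different epitopes on arsenite-treated parental cells.

As both are raised in rabbit, I will grow parallel coverslips of each line, untreated and stressed, and process them together with paraformaldehyde and Triton. One gets 7C10 with LAMP1, and its partner gets sc-1549-R with TIAR. I can add the other marker wherever species allow.

I also want a Raptor pair. Raptor can depart for granules while lysosomes remain bright with 7C10, so I cannot read that brightness as intact mTORC1.

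My readout will be intensity within the marker mask over intensity in the cytoplasm around it. I will compare each knockout with the parent, one antibody at a time. Dividing one antibody's signal by the other's would tell me nothing about how mTOR is apportioned. Clustered lysosomes near the nucleus could pass for granules, so the markers must define the masks.

The antibody difference is a qualitative observation, and epitope accessibility is only a possible explanation. I should establish the pattern in our parental U2OS first, with mTOR knockdown for the new antibody and RagA/RagB depletion to check that lysosomal staining turns diffuse. Raptor-positive granules lacking mTOR would make me doubt my reagent.

I will recommend a line for rescue once I have seen a reproducible change in either validated pool, and discard none before then.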